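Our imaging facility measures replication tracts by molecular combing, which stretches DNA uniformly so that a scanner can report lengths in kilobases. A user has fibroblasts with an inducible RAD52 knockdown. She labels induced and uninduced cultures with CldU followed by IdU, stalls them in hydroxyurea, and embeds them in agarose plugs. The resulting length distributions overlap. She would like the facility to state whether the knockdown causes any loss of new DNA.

Combing signals arise wherever a molecule retains label in either strand. When a fork reverses, its two nascent strands pair to form an arm. Suppose resection removes lengths a and b from those strands, starting at the tip. Label disappears only where both are gone, so the arm's visible loss is min(a, b). If b is zero, even perfect stretching reveals nothing.

Removing the single-stranded overhang makes the loss max(a, b). S1 nuclease does this, which leads to the following procedure.

1. Label induced and uninduced cells, then apply 2 mM hydroxyurea for four hours, with or without 50 µM mirin to inhibit MRE11. Include unstalled controls and duplicate every dish.
2. Permeabilise attached cells for 5–10 minutes in 100 mM NaCl, 10 mM MOPS pH 7, 3 mM MgCl₂, 300 mM sucrose and 0.5% Triton X-100.
3. Rinse with PBS and then S1 buffer (30 mM sodium acetate, 10 mM zinc acetate, 50 mM NaCl, 5% glycerol, pH 4.6).
4. Incubate one duplicate with 20 U/mL S1 and the other with buffer for 30 minutes at 37°C. The whole inference depends on this pairing.
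5. Rinse with S1 buffer followed by 0.1% BSA in PBS. Scrape, pellet, embed and comb.
6. Score IdU in two-colour tracts. Calculate uninduced minus induced length separately for digested and undigested samples. A deficit confined to digested samples and removed by mirin supports one-strand degradation.

Two other structures can mislead you. Daughter-strand gaps are also cut by S1, but expose parental DNA. Stain IdU without denaturation after a 20-minute pulse (nascent) or 24 hours plus a two-hour chase (parental). Degradation predicts a mirin-sensitive rise in nascent signal. Resected breaks expose nascent DNA too, so use neutral comets to choose a time before breakage.

The fibre evidence is limited to spreads from one inhibitor-treated line, so determine the effect size for combing with your own replicates.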